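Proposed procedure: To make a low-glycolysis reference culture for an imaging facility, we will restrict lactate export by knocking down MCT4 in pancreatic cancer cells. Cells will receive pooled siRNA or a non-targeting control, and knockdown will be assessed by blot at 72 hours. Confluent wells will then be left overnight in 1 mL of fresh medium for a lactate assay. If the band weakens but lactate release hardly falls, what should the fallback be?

Comments: This procedure tries to turn down production by removing some of the exits. That works only if the producer responds to the resulting congestion. Otherwise, product concentrates inside until the remaining exits carry the whole load.

Glycolysis in pancreatic lines can tolerate considerable lactate, and even a tenth of normal permeability may sustain output. A sound knockdown could therefore be blamed and repeatedly redesigned. Conversely, a crowded well might acidify enough to slow glycolysis, giving a reference that stops being low once its medium is changed.

The fallback should establish whether lactate build-up is offsetting the lost transporters. This isn't universal, as some labs see lasting reductions in breast cancer and osteosarcoma lines, and neither a blot nor cell lactate will decide it. Before ordering more siRNA:

1. Measure permeability at the time of the assay, since another isoform may have increased. Equilibrate cSNARF1-loaded cells with 30 mM lactate for five minutes, wash rapidly, and convert the initial pH rise using buffering capacity and the loaded gradient.
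2. Follow output for 16 hours in strong buffer at matched density, recording medium and intracellular pH.
3. If permeability remains high, improve the knockdown or look for another isoform.
4. If permeability is low but sustained output holds, accept that the cells compensate, and try galactose-fed cells as the reference.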